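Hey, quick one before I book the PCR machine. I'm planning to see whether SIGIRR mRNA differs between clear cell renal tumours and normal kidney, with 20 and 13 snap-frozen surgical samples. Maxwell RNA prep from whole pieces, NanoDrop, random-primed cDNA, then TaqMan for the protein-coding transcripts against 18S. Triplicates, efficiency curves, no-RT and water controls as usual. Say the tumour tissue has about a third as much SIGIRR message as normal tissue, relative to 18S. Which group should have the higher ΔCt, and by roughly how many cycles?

Let's start with what ΔCt relies on. It works most simply in uniform cells with intact RNA, whereas we have surgical pieces with mixed cell types and variable ischaemia. NanoDrop won't reveal degradation, but to create this difference, SIGIRR would have to lose threefold more amplifiable template than 18S, specifically in tumours. With snap-freezing, random priming and short TaqMan amplicons, that is unlikely.

We might also wonder about infiltrating leukocytes, which express SIGIRR. However, normal tubular epithelium expresses it strongly. If the cancer cells kept that level, even cells with no SIGIRR would need to supply about two thirds of the tumour's RNA to dilute it this far, and leukocytes carrying the message would need to supply more. Infiltration can shift the size of the drop, but is unlikely to explain it alone, and our question concerns whole tissue anyway.

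So we write ΔCt = Ct(SIGIRR) − Ct(18S). Less message means a later threshold crossing, and with near-perfect doubling, a threefold reduction costs log₂(3), or 1.58 cycles. The tumours should have the higher ΔCt by about 1.6 cycles, giving a tumour-minus-normal ΔΔCt of +1.6.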